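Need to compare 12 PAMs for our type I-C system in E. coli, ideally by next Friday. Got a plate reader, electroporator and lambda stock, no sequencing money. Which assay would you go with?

I'd use plasmid interference, which holds the spacer constant. Lambda would need different spacers or engineered phages, and plaque counts may make weak PAMs look inactive.

Order oligos today to put one protospacer behind each 5′ PAM in a compatible vector, including a known functional PAM and a no-target control. Check clones by junction PCR. Electroporate about 10 ng of each into targeting and non-targeting cells induced before you make them competent, recover for an hour, and spot tenfold dilutions on plates selecting for all plasmids. Compare the targeting to non-targeting colony ratios across three replicates, which cancels differences between DNA preps. Using two independent clones per PAM guards against oligo errors.

Allow three days for cloning and two for testing. If several PAMs tie at full interference, reduce induction. For finer ranking with a GFP vector, follow fluorescence loss in the reader without selecting for that plasmid.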